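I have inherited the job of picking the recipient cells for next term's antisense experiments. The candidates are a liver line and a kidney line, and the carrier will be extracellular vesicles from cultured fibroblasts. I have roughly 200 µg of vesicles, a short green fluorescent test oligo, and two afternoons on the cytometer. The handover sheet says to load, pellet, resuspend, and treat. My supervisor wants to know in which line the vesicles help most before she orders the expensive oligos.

Most people would first ultracentrifuge the loaded vesicles, so that any fluorescence in the cells could be credited to the carrier. But once I divide my stock, each tube holds only 15 µg or so. One spin of so little material can leave almost no vesicle-bound signal, probably because the vesicles are poorly recovered. Both lines would look unresponsive, and I might talk us out of a usable carrier.

Nobody here has verified recovery, so I will keep the free oligo in and account for it.

For each well, I will mix 15 µg of vesicles with 1 nmol of oligo in 20 µL of DMEM. The tube goes into liquid nitrogen, sits at −80 °C for 10 minutes, thaws at 25 °C, and shakes at 700 rpm for 10 minutes. After three rounds, everything goes straight onto about 100,000 cells, in a final 250 µL with vesicle-depleted serum.

What should I compare it with? Most of the oligo probably never loads, so the control needs the full input in vesicle-free DMEM. That is 1 nmol in 250 µL, or 4 µM. Each line needs its own control, since they may take up naked oligo differently. Each also gets untreated and lipofected wells.

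At 4 hours I will wash the cells and run them. My deciding number is fluorescence with vesicles minus fluorescence with oligo alone, with percent positive beside it. A narrow gap calls for a vesicle titration. If a line takes up free oligo readily, I will need a larger, purified prep with verified recovery.

I will also check loading on 4 µm aldehyde/sulfate latex beads, washed at low speed, making sure oligo alone leaves them dark. The warning about spinning rests on limited evidence, so I can test a spun sample there too. My recommendation will concern uptake only, because cytosolic delivery needs its own test.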